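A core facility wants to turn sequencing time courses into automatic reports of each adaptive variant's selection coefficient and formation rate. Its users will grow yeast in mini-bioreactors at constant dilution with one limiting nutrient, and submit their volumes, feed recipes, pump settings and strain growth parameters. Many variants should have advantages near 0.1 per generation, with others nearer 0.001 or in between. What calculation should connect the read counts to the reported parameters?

The calculation follows from the events that produce the reads.

1. Cells divide according to the available nutrient, S. For the ancestor, the focal variant and a class of other beneficial mutants, write gᵢ = rᵢS/(S + k), where rᵢ is maximum growth rate and k is the half-saturation constant.
2. The pump removes cells at dilution rate D, so density obeys dxᵢ/dt = xᵢ(gᵢ − D).
3. Nutrient enters at concentration S₀ and becomes cells with yield Y, giving dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y.
4. At steady state a doubling takes ln(2)/D. Expressing the growth advantage over that time gives s = ln(2) × (r_variant/r_ancestor − 1).
5. Individual events are random. For nᵢ cells and a short step Δt, draw Poisson divisions with mean nᵢgᵢΔt and washouts with mean nᵢDΔt. Draw new mutants with mean equal to their formation rate times the expected ancestral divisions.
6. Sequencing samples the resulting population, so draw variant reads at the submitted depth.
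7. Repeat across prior values of the rate and s, train a neural posterior estimator, and apply it to the user's counts.

Wright–Fisher replaces the first five steps with discrete rounds of mutation, selection and sampling. Applied to simulated chemostats with s near 0.1, it still recovers s, but its rate is three- to fivefold high and its credible region misses the truth despite a matched effective population size. The rate may be compensating for mistimed dynamics in a model without overlapping generations or nutrient-dependent growth. Testing Wright–Fisher on its own output conceals the error, and on real data the models differ similarly in rate while both following the early sweep.

For intermediate advantages or new reactor settings, generate about five chemostat trajectories with known parameters near the estimates. Fit Wright–Fisher, and record estimated over true rate and interval coverage.

The pipeline should therefore allow Wright–Fisher where it passes or s is near 0.001, flag weakly selected rates around 10⁻⁷ as poorly estimated by either model, and send sweeps near 0.1 to the chemostat model.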